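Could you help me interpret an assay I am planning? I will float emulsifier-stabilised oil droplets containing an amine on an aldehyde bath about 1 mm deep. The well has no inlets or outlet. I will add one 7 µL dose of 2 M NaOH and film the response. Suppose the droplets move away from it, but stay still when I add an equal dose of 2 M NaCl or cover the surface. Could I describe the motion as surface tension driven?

Tracks like these arise when the liquid surface moves and carries floating droplets with it. Interpretation needs extra care under continuous, opposed acid and base feeds, which in one amine and aldehyde emulsion produce vortices even when no surfactant product can form. Your well receives a single dose, so that feed-driven circulation is absent. Stillness after salt argues against a simple push from adding dense liquid, and stillness under a cover points to the free surface. If you see that combination, go ahead and report the motion as likely Marangoni flow triggered by the base.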